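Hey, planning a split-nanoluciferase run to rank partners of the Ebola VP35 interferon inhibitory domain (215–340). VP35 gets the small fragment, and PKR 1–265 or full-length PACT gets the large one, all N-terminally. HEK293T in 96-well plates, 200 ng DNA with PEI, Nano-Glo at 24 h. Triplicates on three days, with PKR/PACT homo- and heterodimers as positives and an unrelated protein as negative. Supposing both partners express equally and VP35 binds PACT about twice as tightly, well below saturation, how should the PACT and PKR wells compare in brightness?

Well below saturation, equal expression and twice the affinity give about twice as many VP35–PACT complexes. Brightness, however, is the number of complexes multiplied by the light each produces, so a twofold signal requires both complexes to reassemble luciferase equally well.

Substrate exhaustion could compress the difference, but is unlikely. Roughly 30,000 cells with 10,000–100,000 active enzymes each contain 0.5–5 fmol of enzyme, against around a nanomole of furimazine. At a few turnovers per second, that supply comfortably outlasts a prompt reading.

Tag geometry matters much more. The standard small and large fragments bind weakly, with a dissociation constant near 200 μM, so their assembly depends on the local concentration created by the interacting proteins. As rough illustrations, an effective concentration of 20 μM gives 9% assembly, 200 μM gives 50%, and 2 mM gives 90%. Typical linkers span about 2–3 nm, while each folded domain is about 3–4 nm across. Binding one domain farther from the tagged terminus, or on its opposite face, can therefore change light per complex severalfold. PKR 1–265 and PACT have different domain arrangements, and N-terminal tagging does not make them equivalent. A difference of just twofold in PKR's favour would erase the expected advantage.

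All three proteins also bind double-stranded RNA, which could bring tags together without direct contact. That contribution could rival a twofold difference, and an unrelated negative protein would not reveal it. The dimer positives show that the fusions work, but do not calibrate their complexes with VP35.

The brightness ratio therefore cannot be predicted from the affinities: PACT wells could be brighter, similar or dimmer, and reproducibly so. The run can identify candidate associations, supported by swapped tag positions and an RNA-binding-deficient control. Ranking requires titrations comparing half-saturation points against measured protein levels, or preferably direct binding measurements with purified, RNA-free proteins.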